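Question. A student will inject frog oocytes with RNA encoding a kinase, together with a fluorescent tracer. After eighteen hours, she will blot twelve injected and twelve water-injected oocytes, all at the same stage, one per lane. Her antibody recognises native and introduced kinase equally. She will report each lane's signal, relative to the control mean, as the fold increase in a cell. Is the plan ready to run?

Model answer. Injection injury might alter kinase levels, but the water-injected controls account for it. The step to examine is the reading of a lysate as a cellular level. When a lysate mixes responding and unresponsive cells, its value understates the former and overstates the latter. A tracer cannot exclude this, since cells that all carry a marker need not all accumulate another protein.

Such dilution needs more than one cell in the sample. An oocyte is a single cell, and each has its own lane, so one that fails to make extra kinase cannot lower another's reading.

The plan is ready. She should quantify the bands within the linear range, divide each by the control mean, and report the twelve ratios as per-cell increases, as proposed.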